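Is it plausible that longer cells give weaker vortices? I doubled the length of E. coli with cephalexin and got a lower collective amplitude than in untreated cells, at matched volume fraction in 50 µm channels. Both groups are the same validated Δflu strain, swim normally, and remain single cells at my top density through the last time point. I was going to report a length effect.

Yes, report it. The usual reason to hesitate is that cephalexin can boost clumping in cells expressing Antigen 43, mixing up adhesion with shape. Your flu deletion removes that protein, and seeing single cells throughout your most crowded runs excludes appreciable clumping by other routes. Weaker collective flow is a reasonable outcome for moderately lengthened swimmers at that depth. Plot amplitude against volume fraction for both groups, show the variation among independent cultures, and state the channel height, because the difference may disappear under tight confinement.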